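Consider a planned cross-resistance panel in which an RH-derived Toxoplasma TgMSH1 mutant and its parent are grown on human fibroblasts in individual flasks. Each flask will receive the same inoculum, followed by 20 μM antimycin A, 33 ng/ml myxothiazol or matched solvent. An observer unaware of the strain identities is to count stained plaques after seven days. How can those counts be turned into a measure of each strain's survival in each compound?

Both compounds inhibit mitochondrial electron transport, and in both it is a count at about day 12 that separates these strains. The importance of timing follows from what a plaque represents.

Let N be the number of parasites added and e the fraction that form plaques without drug. The solvent count is N × e. Now let s be the fraction of those founders that survive treatment, and f(t) the fraction of survivors that have cleared a visible patch by day t. The treated count is N × e × s × f(t). Dividing gives:

Plaques in drug / plaques in solvent = s × f(t).

This ratio approaches survival only as f(t) approaches one. While f(t) is near zero, strains with very different values of s give the same blank flask. That is what happens to this pair in atovaquone at days 5–7, although by day 12 they differ severalfold. The lag probably reflects sluggish replication, with dormancy until the drug fades a less likely alternative. Either would hold f(t) down early on.

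The procedure follows from this.

1. Infect confluent monolayers, allow 4–5 hours for invasion and add inhibitor or solvent. Leave it on until fixation.
2. Fix solvent flasks while their plaques remain separate, as merging would understate N × e.
3. Inspect spare treated flasks at high magnification on days 5–7 for healthy-looking vacuoles, which can be present without plaques.
4. Fix both strains' treated flasks together at about day 12 in 100% methanol, stain with crystal violet and count.
5. Report 100 × plaques in drug / plaques in solvent, with both fixation times.

Because s need not be zero for a sensitive strain, the parent supplies the baseline. Schedule the treated counts for day 12, and conclude that the mutant tolerates a compound when its percentage exceeds the parent's.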